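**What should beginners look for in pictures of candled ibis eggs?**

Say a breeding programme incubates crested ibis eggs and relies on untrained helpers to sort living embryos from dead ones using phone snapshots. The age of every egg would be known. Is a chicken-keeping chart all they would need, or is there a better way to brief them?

**Best answer**

Teach them to look at the rim of the air cell from the egg's broad end. A clean line there is a strong sign of life, while a fuzzy one suggests a dead or infertile egg. The line only develops across Days 7–12, so don't condemn a younger egg for fuzziness.

A chicken chart built on vessels and blood rings leaves this out. It also invites mistakes with older eggs, because ibis vessels show at about Days 13–20 and then recede normally.

Shoot both ends every day in a dark room, using a lamp that gives off no heat and finishing within 3 minutes. From Day 6 to Day 24, have helpers use example images to log the rim, the vessels and the narrow-end shadow. A solid dark shadow with a definite outline is another good sign.

Expect helpers to disagree, and about one verdict in five or six to be wrong. Keep every egg they flag warm and candle it the next day, looking for stalled growth, wandering shadows and liquid running into the air cell on tilting, before you remove it.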